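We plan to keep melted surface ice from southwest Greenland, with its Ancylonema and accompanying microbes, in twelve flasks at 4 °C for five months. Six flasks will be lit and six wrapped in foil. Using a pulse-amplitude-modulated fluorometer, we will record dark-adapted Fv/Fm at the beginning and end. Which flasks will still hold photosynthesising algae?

The right measurement follows from how a fluorometer obtains its numbers.

After darkness, functional photosystem II centres are open and fluorescence sits at a minimum, F0. A saturating flash closes them and raises it to Fm. The ratio Fv/Fm = (Fm − F0)/Fm therefore describes potential efficiency. Nothing in that brief flash requires the cells to keep electrons moving.

For these flasks, the distinction decides the answer. After five months at 4 °C in their mixed community, Greenland glacier ice algae give an Fv/Fm of about 0.5 with no measurable photosystem II electron transport. The origin of that signal is unresolved.

To test sustained flow, leave a light on. Fluorescence now has a level F, and a flash raises it to Fm′. The working efficiency is (Fm′ − F)/Fm′. Multiply by the irradiance E, and assign half the photons to photosystem II by convention, to obtain the relative electron transport rate:

rETR = 0.5 × E × (Fm′ − F)/Fm′

If F is indistinguishable from Fm′ under illumination, no transport is measurable, whatever the dark ratio was. Repeating this at rising irradiances gives a rapid light curve, and hence the procedure.

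1. From day zero, pair every Fv/Fm reading with a curve on the same sample, after at least 5 minutes of dark adaptation.
2. Apply nine 20-second steps from 0 to 3,480 µmol photons m⁻² s⁻¹.
3. Calculate rETR at each step and compare the maximum, rETRmax, with that flask's starting value.
4. Before accepting a flat curve, measure a filtered blank and active algae diluted to the same raw fluorescence. For weak signals or flat curves, first try concentrated cells and gentler steps.
5. Test recovery in favourable conditions before describing cells as dormant or dead.

Count a flask as photosynthetically active only if its curve shows measurable transport. Where you have just the ratio, write that variable fluorescence persists.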